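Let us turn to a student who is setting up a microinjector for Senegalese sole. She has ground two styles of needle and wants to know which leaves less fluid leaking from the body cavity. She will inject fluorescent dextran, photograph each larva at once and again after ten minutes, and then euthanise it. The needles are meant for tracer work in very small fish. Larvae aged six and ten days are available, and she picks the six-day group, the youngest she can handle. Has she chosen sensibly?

She has. Age would count against her if she were transplanting germ cells, because those must colonise the gonad. For that job, you wait until sole begin metamorphosis, about ten days after hatching at 22 °C, or you risk losing over half your successes. But look at what is in her needle. Dextran has nothing to colonise, and her measurement is finished in ten minutes. The gonad's readiness cannot affect the answer. She should use the small larvae her needles are intended for, assign the needles at random, and compare the fluorescence retained.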